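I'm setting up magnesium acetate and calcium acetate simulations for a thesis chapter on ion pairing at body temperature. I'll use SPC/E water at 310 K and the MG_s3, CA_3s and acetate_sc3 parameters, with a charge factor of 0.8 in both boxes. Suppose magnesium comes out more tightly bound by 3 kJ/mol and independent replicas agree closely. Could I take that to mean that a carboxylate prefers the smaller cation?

No. In that setup, 0.8 underbinds calcium while describing magnesium acceptably, and it creates a false preference of just that size. Replicas share the force-field error, so their agreement cannot expose it. Here is what I would do.

1. Leave magnesium at 0.8 and add a calcium system at 0.85, with +1.70 on the ion and −0.85 on acetate. This brings both metals within their experimental ranges for your parameters.
2. Allow about 3 μs per condition of well-tempered metadynamics on ion–carboxyl carbon distance and water coordination. Set the switching radius to 0.275 nm for magnesium, and to 0.310 nm for calcium at 0.8 or 0.3067 nm at 0.85.
3. Count distances under 0.4 nm as bound, and apply standard-volume and ionic-strength corrections. Check both affinities and their gap against experiment, including and excluding solvent-shared pairs.
4. Verify metal–oxygen contacts near 0.21 nm for magnesium and 0.23 nm for calcium.

The larger factor might reflect calcium retaining more charge, or might just offset other errors. Present it as a fit for this model, and treat the original gap as an artifact.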